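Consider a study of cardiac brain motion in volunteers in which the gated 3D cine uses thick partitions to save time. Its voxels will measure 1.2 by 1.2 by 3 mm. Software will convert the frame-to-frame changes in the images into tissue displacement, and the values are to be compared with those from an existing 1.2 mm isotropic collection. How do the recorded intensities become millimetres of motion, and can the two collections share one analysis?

If material keeps its brightness, a small shift u changes intensity by ΔI ≈ −u·g, where g is the spatial gradient. In one dimension, the estimate is therefore −ΔI/g. Any additional intensity change r contributes −r/g of false motion. Both intensities and gradients depend on what each voxel averages together, so voxel dimensions can enter the answer.

The algebra does not give the direction. For isotropic human brain cine at 3T, 3D q-aMRI optical flow reads higher beyond about 1.8 mm, even with matrix and physical smoothing matched, probably because tissue and fluid mix within voxels.

So acquire the new scans at 1.2 mm isotropic and process both collections identically.

Is that sure to work? It reliably removes the resolution mismatch. Thick partitions are only worth a trial, since consistency with anisotropic voxels isn't established. Scan one representative volunteer twice with each geometry, alternating in one session, match matrix and physical smoothing, and compare regional displacements in millimetres. If the geometries differ clearly more than the repeats, abandon the thick partitions.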